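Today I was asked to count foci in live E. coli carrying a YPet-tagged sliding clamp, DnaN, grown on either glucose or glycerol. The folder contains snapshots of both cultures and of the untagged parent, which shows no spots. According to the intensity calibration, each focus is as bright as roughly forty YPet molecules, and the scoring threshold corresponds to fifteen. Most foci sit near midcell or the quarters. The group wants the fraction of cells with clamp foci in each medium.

Could unbound fluorophore be supplying these spots? That worry applies to faint foci near the single-molecule limit, where free protein can, on some microscopes, look immobile in about a third of cells and a fluorophore-only strain becomes essential. These foci contain dozens of molecules, however, and a stray one or two cannot reach a threshold of fifteen. The untagged parent is adequate for this count. Since setups differ, I'll glance at the spot intensities as I score, then report the fractions for glucose and glycerol as usual, with variation between cultures.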